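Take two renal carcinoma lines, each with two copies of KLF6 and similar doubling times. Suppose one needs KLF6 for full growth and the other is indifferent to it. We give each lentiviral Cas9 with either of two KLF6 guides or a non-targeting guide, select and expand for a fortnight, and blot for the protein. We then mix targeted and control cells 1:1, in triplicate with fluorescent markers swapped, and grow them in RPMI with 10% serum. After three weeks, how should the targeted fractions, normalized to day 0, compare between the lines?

My first concern is that the KLF6 guides cut DNA while the non-targeting guide does not, so damage alone could slow the targeted cells and mimic dependence. To blur the comparison, that cost would have to be substantial and persist during the competition. With only two copies of the locus, I expect few breaks, mostly repaired within days. The fortnight of expansion lets the transient arrest pass, and normalizing to day 0 removes earlier losses. Lasting chromosome damage in a minority of cells might cause slight drift, but hardly strong depletion with both guides in just one line.

I also wonder whether cells with functional in-frame edits could take over the dependent pool before mixing. They would have to become a large share to hide the effect, and the blot would reveal that as substantial remaining protein. With good depletion, they should merely make the decline level off.

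So I expect the normalized targeted fraction to fall clearly below 1 in the dependent line and stay near 1 in the indifferent line, with both guides and either marker arrangement. As a rough illustration, a 20% lower growth rate over 14 control doublings would take targeted cells from 50% to about 13%, a normalized fraction near 0.25.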